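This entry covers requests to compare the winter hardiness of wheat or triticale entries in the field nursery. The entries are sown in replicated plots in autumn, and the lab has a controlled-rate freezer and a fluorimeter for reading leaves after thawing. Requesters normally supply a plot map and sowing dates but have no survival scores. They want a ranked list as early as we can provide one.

1. **Schedule collection for late winter, after weeks of natural frost and before spring growth.** This is the most important step. Sampling just after hardening seems safer, but it usually gives weak predictions of survival. Leaf membranes may need natural freezing before they reflect plant hardiness, although that explanation is unproven. Do not substitute chamber hardening above freezing.
2. **Pick about ten undamaged leaves per entry across replicates, and bag them with ice.** Sound leaves limit prior injury, and ice nucleates freezing.
3. **Run the freezer in darkness from 0 to −18 °C, hold for four hours, and return to 2 °C.** Use 1.5 °C per hour both ways so that runs receive the same stress.
4. **Dark-adapt for 30 minutes at room temperature.** This opens the reaction centers. Then apply a saturating pulse and save Fo, F300 (300 µs), FJ (2 ms) and Fm.
5. **Derive the working quantities.** These are φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).
6. **Rank from highest to lowest on four indicators.** Use trapping (φPo × Fo), electron transport (φPo × (1 − VJ) × Fo) and both reaction-center densities (φPo × VJ/Mo, multiplied by Fo or by Fm). They track survival more consistently than Fv/Fm.
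7. **Correlate each indicator with dissipation, Fo × (1 − φPo), before releasing the list.** Use entry means, keeping species and dates separate. All four correlations should be negative. Positive or mixed signs suggest incomplete acclimation, so collect again later.
8. **If that passes, look for positive correlations with ETo/RC = (Mo/VJ)(1 − VJ).** Their absence suggests heavy field damage, but it is only a warning.
9. **Confirm key selections by whole-plant regrowth.** Both checks rest on thin evidence, the timing may not suit mild climates, and badly damaged foliage can defeat the assay.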